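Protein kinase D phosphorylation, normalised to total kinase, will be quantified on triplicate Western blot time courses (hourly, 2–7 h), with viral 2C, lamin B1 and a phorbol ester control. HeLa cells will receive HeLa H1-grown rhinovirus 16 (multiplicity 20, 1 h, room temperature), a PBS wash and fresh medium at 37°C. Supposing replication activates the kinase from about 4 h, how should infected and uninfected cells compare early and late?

I first ask what infected cells receive besides virus. A stock grown in HeLa H1 cells may carry serum and cell debris that stimulate protein kinase D, and this wouldn't cancel against untreated cells. To blur the pattern, though, that stimulus would have to persist for hours after the wash. Such responses generally peak within minutes and fade, so I expect little by 2 h and no delayed rise. Any stimulation from fresh medium or rewarming is shared, provided the uninfected cells are handled alike.

Next I check the denominator. Rhinovirus shuts off host translation and cleaves some proteins, so total kinase could fall. However, a few hours is unlikely to deplete it much, loss would generally remove phosphorylated kinase too, and comparison with lamin B1 would reveal it. At a multiplicity of 20, nearly all cells should be infected together, so the signal won't be diluted.

I therefore expect similar, low phospho-to-total ratios in both groups at 2–3 h. From about 4 h, the infected ratio should rise as 2C becomes detectable and be clearly higher at 5–7 h, while uninfected cells stay near baseline. Phorbol ester should give a strong signal, with total kinase and lamin B1 roughly steady.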